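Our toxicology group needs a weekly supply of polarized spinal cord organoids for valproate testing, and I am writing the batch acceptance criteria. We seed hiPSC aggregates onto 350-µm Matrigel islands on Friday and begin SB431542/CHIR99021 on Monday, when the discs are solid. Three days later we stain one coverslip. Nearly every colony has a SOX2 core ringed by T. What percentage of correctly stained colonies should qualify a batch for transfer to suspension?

No staining percentage is enough, and the schedule needs changing first. Solid discs at induction mostly develop into domes. These usually keep the SOX2 core and T ring, so your test could pass a batch with hardly any protrusions.

1. Seed on Monday, feed on Tuesday morning and inspect that afternoon.
2. Make coverage your first acceptance criterion. Most islands should be at least about half covered, with bare matrix still visible. Replace full plates using fewer cells.
3. Give qualifying plates 10 µM SB431542 and 3 µM CHIR99021 straight away, for three days with fresh medium daily.
4. Make shape your second criterion. Confocal side views should show a localized protrusion standing on a flat base. Log the markers separately.
5. Lift protruding colonies gently without enzymes, and grow them singly in low-attachment wells with 20 ng/mL bFGF for six days.

Domes have not been shown to be incapable of forming organoids, but this procedure relies on protrusions. The ideal coverage is also unsettled, so compare protrusion frequency and height at roughly 50%, 70%, 90% and full coverage before fixing your specification.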